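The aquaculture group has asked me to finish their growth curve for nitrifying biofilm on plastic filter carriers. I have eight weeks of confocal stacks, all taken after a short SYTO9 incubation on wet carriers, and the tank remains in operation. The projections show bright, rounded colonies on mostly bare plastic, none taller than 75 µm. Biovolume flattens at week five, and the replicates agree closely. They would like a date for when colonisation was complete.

I cannot give a date from this curve alone. Those bright colonies might be stained only around the rim, leaving growth inside unmeasured, and every replicate would share that error. First I will examine vertical slices through the largest colonies for each week. Then I will cut fresh carriers in two at successive samplings, pairing images with counts of detached cells per area. Dark cores could be real cavities, which is why I need both. Hollow colonies alongside increasing counts would mean colonisation is continuing, and I would plot the counts instead.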